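Dear colleague,

Push cells hard enough, or long enough, and their injuries start to resemble the effect you wanted. Barium chloride, used to wound mouse muscle, kills resident stem cells as well. Big injections deplete them further and postpone division, giving a misleading picture of leisurely activation.

Likewise, a protein fragment used to stop cultured nerve cells regrowing axons shortens their survival, possibly through accumulation. In recordings lasting days, the dying cells are easily scored as successfully blocked, since they too grow nothing.

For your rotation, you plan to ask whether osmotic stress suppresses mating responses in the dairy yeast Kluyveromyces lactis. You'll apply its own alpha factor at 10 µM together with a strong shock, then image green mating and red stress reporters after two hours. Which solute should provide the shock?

You're also seeking inhibition under conditions of untested tolerability, so lost cells could pass for inhibited ones. Your mixture takes the place of the injection or fragment, and missing green would overstate suppression.

Begin with 0.75 M KCl. In baker's yeast given that much pheromone, it leaves about 6% dead at two hours, whereas 1 M sorbitol leaves about a third, and the dead can mimic red reporter. The mechanism is unknown, so this only raises a suspicion for your species. Settle it by counting methylene blue staining (0.01%) after no treatment, each stimulus and both. Image reporter-free cells too, and analyse only those cells that an independent viability test passes.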